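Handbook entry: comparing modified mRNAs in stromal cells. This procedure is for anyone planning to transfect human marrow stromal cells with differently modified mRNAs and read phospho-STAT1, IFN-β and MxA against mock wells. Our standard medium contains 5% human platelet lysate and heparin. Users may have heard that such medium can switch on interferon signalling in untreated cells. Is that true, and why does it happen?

Yes, in DBTRG-05MG glioblastoma cells, UltraGRO lysate with heparin raises STAT1, STAT2 and IRF3 phosphorylation within two days, even at 2.5%. The likeliest reason is a type I interferon response to the lysate itself, though heparin or the missing serum may play a part. In stromal cells, treat it as a risk to check.

1. Use 10% fetal bovine serum (FBS) without lysate or heparin in all wells if switching is easy. An activated mock well could distort every mRNA's score.
2. Before rebuilding a bank, compare untransfected cells in the standard medium, FBS, and FBS with 2 U/mL heparin. The third arm tests heparin alone.
3. Measure all three markers in triplicate at 24 and 48 hours. Include interferon-treated wells to distinguish quiet cells from unresponsive ones.
4. Express results against FBS cultures never exposed to lysate, because normalising within each medium erases any baseline difference.
5. If switched cells read high, try two or three FBS passages and recheck, replacing the stock if the signal remains.
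6. Keep the lysate if baselines are equally low and responses similar. Otherwise, compare the mRNAs in FBS.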